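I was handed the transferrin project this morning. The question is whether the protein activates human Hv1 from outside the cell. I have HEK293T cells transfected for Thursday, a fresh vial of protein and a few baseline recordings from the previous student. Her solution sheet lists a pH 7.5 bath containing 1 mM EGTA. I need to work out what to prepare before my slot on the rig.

I should leave EGTA out of the main bath. On its own it shifts activation by about −40 mV in these cells, enough to hide an activator, so a blank result would tell me little. I'll compare plain bath, transferrin, 1 mM EGTA and the combination at matched pH. If transferrin works in plain bath, it could still be removing metal. I'll then need the weakly zinc-binding H140A mutant, S3–S4 loop mutants and FRET with an unrelated control protein. Losing the response in EGTA won't decide that question for me.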